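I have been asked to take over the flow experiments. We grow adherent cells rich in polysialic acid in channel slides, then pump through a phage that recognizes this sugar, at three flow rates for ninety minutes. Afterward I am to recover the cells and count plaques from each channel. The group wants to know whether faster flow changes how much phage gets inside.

What would a plaque mean here? It could come from either side of the membrane, so a change in attachment could pass for a change in entry. My first thought is to perfuse acidic glycine, but that can injure the monolayer and still leave phage bound. A protease would kill only some of it.

Free polysialic acid should release the phage by filling its binding sites. After two medium rinses, I will fill each channel with medium containing 1 mg/mL of it for five minutes at 37 °C, three times with fresh solution. Five PBS flushes will carry off what is released. Then I can trypsinize briefly, pellet the cells and wash them twice.

Every flow rate needs paired channels, handled alike except that only one sample is lysed. Uptake is the lysed titer minus the unlysed titer. If the latter is more than a small share, I will add rounds.

The approach has little testing behind it, so I will first check that channels loaded at 4 °C, where phage binds without entering, strip to background.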